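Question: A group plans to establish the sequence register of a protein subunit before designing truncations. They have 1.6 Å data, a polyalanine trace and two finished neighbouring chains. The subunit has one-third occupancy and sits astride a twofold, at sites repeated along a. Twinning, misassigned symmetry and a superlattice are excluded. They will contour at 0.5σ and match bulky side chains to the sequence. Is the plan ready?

Model answer: The method treats every nearby feature as belonging to one object, although the image averages rival occupants of the same space. Making such an image more sensitive reveals the rival just as strongly.

At 0.5σ, an aromatic ring from the symmetry mate may appear attached to the trace. This could shift the register and put the truncations at the wrong residues, so the plan needs changing.

The group should build in a temporary cell with a tripled. The subunit is placed once, at full occupancy, so that symmetry gives two non-overlapping orientations and an empty site. Each finished chain appears three times, with the copies regenerated from one master every round.

They should reindex to (3h, k, l) and extend the existing free-R set across measured and unmeasured reflections alike. REFMAC5 then substitutes calculated values for the missing terms, separating the subunits, and 1.5σ corresponds to the former 0.5σ. Unbuilt side chains will look unusually weak, so chemistry must support the assignment. The model is finally collapsed to the measured cell, with the subunit at 0.33, then refined and checked for deposition.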